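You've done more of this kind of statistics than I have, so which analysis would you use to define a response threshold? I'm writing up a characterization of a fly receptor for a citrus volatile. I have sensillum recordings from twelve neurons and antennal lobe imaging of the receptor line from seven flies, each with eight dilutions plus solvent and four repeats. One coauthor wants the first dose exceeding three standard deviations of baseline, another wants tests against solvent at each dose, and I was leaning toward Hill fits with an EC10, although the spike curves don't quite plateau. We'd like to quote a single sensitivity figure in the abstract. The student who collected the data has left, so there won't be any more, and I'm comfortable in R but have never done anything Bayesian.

I'd fit the curves, but define threshold as the dilution giving a fixed increase over solvent. EC10 depends on a maximum you haven't measured, whereas this crossing lies within your data. Three standard deviations depends on recording noise, and testing each dose depends on sample size, with both restricted to the dilutions you happened to use.

Subtract solvent responses, average the four repeats, and fit a Hill curve for each neuron. In R, use drm from the drc package with LL.3(), then ED with type = "absolute". Fix a criterion clearly above solvent variability, say 20 spikes/s, and check that halving or doubling it preserves your conclusion. If fits are unstable, interpolate between the bracketing doses on a log scale for all neurons.

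Average the log thresholds and back-transform the mean and its 95% confidence interval. If neurons share flies, average within fly first. Nothing Bayesian is needed.

Analyze imaging separately with its own ΔF/F criterion. It may resolve weaker doses than your twelve recordings, since a glomerulus pools dozens of axons whose individual responses can be lost in spontaneous firing. If so, check that the signal exceeds solvent and grows with concentration, then report that dilution too.

Quote the spike figure in the abstract, since terminal calcium doesn't always follow firing, but don't call it a detection limit. Write "single-neuron firing increased by 20 spikes/s at a dilution of X (95% CI Y to Z)". Specify the solvent and that this is the source dilution, since the airborne concentration differs. Your coauthors' two measures can go in the supplement, where they'll help comparison with other papers.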